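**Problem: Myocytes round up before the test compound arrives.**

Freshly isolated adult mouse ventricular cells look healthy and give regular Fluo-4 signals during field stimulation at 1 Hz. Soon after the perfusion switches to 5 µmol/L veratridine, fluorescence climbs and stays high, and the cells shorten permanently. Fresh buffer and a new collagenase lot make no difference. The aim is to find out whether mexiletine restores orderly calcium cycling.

**Likely cause.** The veratridine concentration is probably a hundredfold or more too high. Micromolar doses suit whole-cell clamp, where voltage and internal sodium are controlled. In a beating cell, a small persistent sodium influx can accumulate and shift sodium/calcium exchange toward calcium loading. Channel potency is thus a poor guide, and a hypercontracted cell cannot be rescued.

**Remedy.** The second step matters most.

1. Load fresh cells with 1 µmol/L Fluo-4 AM for 30 to 60 minutes. Stimulate at 1 Hz, about 10% above threshold, and acquire at least 20 frames per second in dim light. Reject cells with unstable or spontaneous transients.
2. Cut veratridine to about 20 nmol/L. Extra transients should appear within minutes. Go lower if cells head toward hypercontracture, or slightly higher if they remain regular. Settle on a dose that keeps events going while cells survive to the end.
3. Take each cell through baseline, veratridine, veratridine plus mexiletine, and veratridine again, allowing more than two minutes per treatment.
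4. Record the last 50 seconds of each period without gaps, log the stimuli, and count peaks that fall between them. Averaging transients can conceal these peaks.
5. Using counts from the same cells, calculate suppression as 1 − (mean count with mexiletine added)/(mean count in veratridine alone). Relief may be partial.

**Checks.** Events should return when mexiletine is removed; otherwise, suspect rundown. They should also decline in 5 µmol/L tetrodotoxin. Apply mexiletine alone to see whether it alters normal transients. A claim of selective late current block needs separate measurements of late current, peak current, and exchange activity.

The suggested dose rests on limited work in male mice, with no reported dose-response curve. Repeat the titration whenever species, temperature, bath calcium, pacing rate, or disease state changes.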